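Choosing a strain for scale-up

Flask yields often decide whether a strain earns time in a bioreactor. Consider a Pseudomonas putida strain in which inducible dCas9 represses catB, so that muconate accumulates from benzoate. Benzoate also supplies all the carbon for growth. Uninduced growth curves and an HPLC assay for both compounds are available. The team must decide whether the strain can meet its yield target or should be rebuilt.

That decision depends on when the flasks are induced. Adding inducer with the inoculum can understate a strain's potential, possibly because weakly repressed cells come to dominate and turn substrate into biomass. Induction during early exponential growth can produce an almost twofold lower minimum growth rate, with more product and fewer cells.

Inoculate benzoate medium with washed, uninduced exponential cells. Follow ln(OD), and add inducer when it first increases linearly. Make sure that log2(plateau OD / induction OD), calculated after blank subtraction, is greater than three, because CatB made earlier keeps consuming muconate until it is diluted or degraded.

Sample for at least 24 hours, and calculate yield as moles of muconate formed per mole of benzoate consumed. Verify the slowdown from short-window slopes of log OD, using an induced non-targeting culture at comparable density as the reference.

The advantage has been shown only for one guide in a leaky expression system. Run parallel flasks induced at inoculation, and judge the strain on the better schedule before deciding to rebuild it.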